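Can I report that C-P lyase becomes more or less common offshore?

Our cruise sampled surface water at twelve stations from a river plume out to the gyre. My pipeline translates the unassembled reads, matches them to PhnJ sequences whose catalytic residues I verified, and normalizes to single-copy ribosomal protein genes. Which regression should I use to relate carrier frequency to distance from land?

Accepted answer: Hold off on the regression. Verified residues vouch for your references, but a short read may still belong to another protein. That probably explains why phnJ can outnumber an essential partner by an order of magnitude and slope the other way.

Add phnI and phnM searches. Take each gene's hits/(length × average copies per carrier) relative to the ribosomal mean of hits/length. You want ratios near one, matching taxa and matching slopes. Two out of three won't do, since two genes can share false matches. Failing that, publish all three, leaning cautiously toward the lower values with believable taxonomy.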